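Tendon collagen has a pattern that repeats about every 67 nm, and its stretch is quoted relative to the starting repeat. The chemical methylglyoxal shortens this repeat before any pulling begins. Treated fibrils consequently score a greater percentage stretch even if they end no longer than untreated ones.

Bacterial promoters, which drive gene expression, are similarly rated against a standard promoter. The regulator LuxR and its inducer can together repress that standard, for unknown reasons, making the test promoter look stronger. Each treatment has altered the thing it is judged against.

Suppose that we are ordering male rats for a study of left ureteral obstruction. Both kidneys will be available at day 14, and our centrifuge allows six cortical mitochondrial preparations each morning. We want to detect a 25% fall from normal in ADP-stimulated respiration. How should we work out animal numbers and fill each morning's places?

The count depends on whether a treated subject can supply its own normal value. If that value slips too, the gap narrows, and replication merely sharpens the wrong estimate. The right kidney here stands where the starting repeat and standard promoter stood. In mice, its mitochondria can be substantially impaired by day 14, so matching kidneys may both be damaged. Rats need their own check, but three ligated animals a morning could miss a real loss.

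Reporting absolute values, which helps with collagen, cannot supply a missing healthy group. Order sham-operated rats as well, and calculate numbers for obstructed against sham using variation between animals. Fill each morning with both kidneys from two ligated rats and one from each of two time-matched shams, assayed at equal protein concentration. The contralateral-minus-sham interval should show whether that side shifts, while obstructed minus sham answers the main question.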